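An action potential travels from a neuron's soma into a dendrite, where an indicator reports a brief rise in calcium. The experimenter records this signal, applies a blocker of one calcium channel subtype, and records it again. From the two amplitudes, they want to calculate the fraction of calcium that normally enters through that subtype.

Let A(V) be entry through the target channels during local waveform V, and R(V) be entry through all others. With a linear indicator, the control signal is proportional to C = A(V) + R(V). Complete, selective block leaves D = R(V′), where V′ is the new waveform. Therefore:

1 − D/C = A(V)/C + [R(V) − R(V′)]/C.

The first term is the desired share. The second vanishes when the spike is unchanged, but can otherwise dominate.

In mouse layer-5 proximal apical dendrites, ML218 plus NNC 55-0396 lowers the spike, probably inflating the apparent T-type share. N-type block widens it through lost BK potassium current, making the second term so negative that calcium rises. Reports are mixed, so determine the sign and size in your own cells.

To do so, image voltage at the same site with each blocker, comparing heights and peak-aligned shapes. If they match, use 1 − D/C. If the spike shrinks, leave the share unresolved and try an unrelated blocker. If it widens early or calcium rises, block BK first with 1 μM iberiotoxin. Then 1 − (signal with both)/(signal with iberiotoxin) estimates the share during the broadened spike.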